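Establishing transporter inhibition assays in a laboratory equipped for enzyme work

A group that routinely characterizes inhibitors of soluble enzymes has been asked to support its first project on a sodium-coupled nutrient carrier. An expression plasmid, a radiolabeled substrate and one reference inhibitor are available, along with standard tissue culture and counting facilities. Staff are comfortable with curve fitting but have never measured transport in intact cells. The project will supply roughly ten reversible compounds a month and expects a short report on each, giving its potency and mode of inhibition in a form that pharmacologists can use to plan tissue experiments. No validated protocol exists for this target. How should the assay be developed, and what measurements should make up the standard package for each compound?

Develop it as an initial-rate enzyme assay, with washing as the quench. Compare transfected and mock cells in coated 96-well plates, defining background with excess reference inhibitor and confirming sodium dependence by choline substitution. Stop with ice-cold washes. Choose a linear interval consuming under 10% of substrate, aim for fivefold signal over background, then determine Km and reference potency. Transient expression suits development, while a stable line improves routine consistency.

Each report should include IC50s and Hill slopes from three independent runs well below, near and well above Km, substrate curves at three inhibitor concentrations fitted globally for mechanism and Ki, and preincubation, washout and viability checks. Include a counterflow test, since transported substrates also appear competitive. Require a constant IC50 before reporting pure noncompetitive inhibition. Substrate can increase potency severalfold if it enriches the conformation an inhibitor prefers, even when noisy Km estimates look unchanged.

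State sodium, temperature and substrate concentration, and give the predicted potency at tissue substrate levels.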